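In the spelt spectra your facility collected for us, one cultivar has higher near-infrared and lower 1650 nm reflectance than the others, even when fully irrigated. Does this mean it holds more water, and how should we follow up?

It may well hold more water per unit leaf area, but that need not mean better hydration or drought tolerance. Thicker leaves are my first guess, because they have more internal surfaces to scatter near infrared and more water to absorb at 1650 nm. If these were canopy measurements, greater leaf area or cover would give the same pattern and should be checked first.

Start with the existing spectra. Confirm that the difference holds across replicates and dates, and that this cultivar wasn't simply at a different growth stage. If they were leaf clip readings, ask us which face was scanned, especially if this cultivar's leaves twist over. The underside of a durum wheat flag leaf can give this same pattern with no extra water, probably through its structure, and spelt may do likewise. Deeper water bands at 970 and 1200 nm would support more water in view. Dry matter also absorbs near 1650 nm, so that band alone can't settle it.

Then sample about ten flag leaves per cultivar across your irrigated replicates, at the same stage and time of day. Scan each on both faces with a leaf clip, and immediately record its fresh weight, area and thickness. Rehydrate overnight in the fridge, blot and reweigh, then dry at 70 °C for 48 hours.

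Compare cultivars on the same face, since a gap that then disappears suggests the faces were mixed originally. More water and dry mass per area with similar percentage water indicates thicker leaves. More water per gram of dry mass suggests greater succulence, while higher relative water content indicates better hydration. If the leaves are alike, measure leaf area index and cover. If drought performance is your real interest, follow with a controlled dry-down.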